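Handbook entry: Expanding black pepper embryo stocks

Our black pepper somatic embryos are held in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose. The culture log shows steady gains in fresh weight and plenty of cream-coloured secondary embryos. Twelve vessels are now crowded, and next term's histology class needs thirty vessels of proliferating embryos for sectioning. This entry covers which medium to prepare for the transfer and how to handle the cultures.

1. Prepare the usual hormone-free SH with 10 g/L sucrose, because this transfer is for multiplication. Sucrose causes weak taproots and poor soil survival when used at 3% to convert pepper embryos into plantlets, and glucose should replace it at that stage. These cultures only need to make more embryos, which 3% glucose would suppress.
2. Divide healthy clusters among fresh vessels to relieve crowding.
3. Return them to darkness and keep logging their growth, since the existing conditions are producing what the class needs.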